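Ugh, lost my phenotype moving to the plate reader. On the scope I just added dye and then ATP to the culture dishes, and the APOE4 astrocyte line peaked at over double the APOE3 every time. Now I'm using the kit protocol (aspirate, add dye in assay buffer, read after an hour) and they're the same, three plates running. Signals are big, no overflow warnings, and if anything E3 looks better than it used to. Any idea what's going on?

My first suspect is the serum-free assay buffer, assuming your culture medium contains FBS. In immortalized lines, serum can hold the E3 response down, probably through its lipoproteins. Without it, E3 peaks can rise to E4 levels within minutes while E4 barely changes, which fits your E3 looking better. A shorter incubation won't help, but about five minutes back in serum should. This may not hold for every pair of lines, so check it in yours.

There are two other good candidates:

- The response may be at its ceiling. Dye or receptors can saturate without a detector overflow, and ATP can act more strongly without serum enzymes degrading it. Run 0.1 to 100 µM ATP and compare lines near the EC50. If ATP peaks approach the ionomycin maximum, try a lower-affinity dye.
- Loading or cell density may differ. Many kits include probenecid, which improves dye retention and also affects pannexin channels and purinergic signalling. Try omitting it, match the confluence and days in culture to your dishes, and compare background-corrected ΔF/F0, since raw fluorescence also reflects cell number and loading.

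I'd sort this out on one plate, using both lines, the same dye concentration and loading time, and low, middle and high ATP doses in triplicate. Compare these conditions:

- Add concentrated dye directly to the existing medium, as you did on the scope.
- Aspirate, then return the same medium with dye, to control for handling.
- Replace it with fresh complete medium plus dye.
- Follow the kit protocol.
- Follow the kit protocol, but add FBS to 10% at least five minutes before reading.

If adding serum restores the difference, keep 10% FBS from one lot in the wells and the freshly made ATP solution. B27 or lipoprotein-deficient serum won't substitute. If the difference survives only in old medium, conditioning matters, and swapping media between E3 and E4 will show whether the effect travels with it. Either way, you can use the reader without aspirating. Read from the bottom, keep the pH steady, and include cell-free blanks for medium fluorescence.

If nothing restores it, image a sister plate on the scope. Whole-well averaging can hide differences in individual cell peaks when cells respond at different times.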